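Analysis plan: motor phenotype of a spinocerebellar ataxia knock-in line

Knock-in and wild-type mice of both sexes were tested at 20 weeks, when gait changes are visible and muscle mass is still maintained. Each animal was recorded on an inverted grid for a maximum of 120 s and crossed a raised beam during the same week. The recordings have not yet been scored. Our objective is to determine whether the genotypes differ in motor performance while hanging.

Main measure. We will count hindlimb releases, defined as the hindpaws leaving the grid while the forepaws retain their hold. A higher count will provisionally indicate better function, and these events will never enter an error total. Healthy mice tend to climb and sometimes swing from their forelimbs, whereas ataxic mice seldom detach their hindpaws, probably because they need the support. Scoring each release as failed grip could therefore identify the wild types as the impaired group.

Immobility. We will count periods without movement during the hang and sum their duration, interpreting increases as worse performance. The minimum duration will start at 1 s and be fixed on coded pilot recordings before full scoring. A 3 s minimum could exceed the length of a typical ataxic pause.

Other events. Evident missed grasps and grip loss leading directly to a fall will be tallied apart from releases. Forelimb releases will be reported separately with no directional hypothesis. The observer will be blinded to genotype throughout.

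Hang time. We will report latency and the number of animals reaching 120 s. Because an uncoordinated mouse can hold on for the whole trial, similar values near the ceiling will not be taken as evidence of normal function. Genotypes will be compared on raw scores if hang times are similar. Otherwise, each animal's counts and immobile time will be divided by its hang time.

Validation. Each measure will be related to beam missteps and crossing time by Spearman correlation within genotype, so that the genotype difference cannot generate the relationship. We expect releases to accompany better crossings and immobility to accompany worse ones. Should releases accompany poor crossings or early falls, we will reconsider them as failures and report the change.

Limitations. This scoring has not been established across models or ages, or within each sex. We will not describe releases as voluntary or claim to distinguish ataxia from fatigue or reduced exploration. If marked weakness or paralysis appears, dangling may reflect impairment and latency may be more useful.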